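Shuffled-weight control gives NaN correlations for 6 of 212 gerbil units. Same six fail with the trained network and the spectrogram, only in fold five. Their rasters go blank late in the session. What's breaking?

Those six units almost certainly have no spikes in fold five's test data. A constant response has zero variance, so Pearson correlation divides by zero whichever model made the prediction. If your folds are contiguous in time, fold five is the late stretch where the rasters go blank. Confirm it by counting spikes per unit per fold. If the counts are NaN rather than zero, missing data were padded, and need masking.

The likeliest reason for the silence is that the units drifted out of range. Plot spike amplitude against time, and check whether the six are neighbors on the probe. Fading amplitudes suggest drift. If a similar waveform appears in a nearby cluster just as one vanishes, the sorter split the unit, and you can merge them after checking refractory periods, or re-sort with drift correction. If all six stop at once, inspect the raw traces for a bump or lost channels.

For units you can't recover, define a stable period and rebuild the folds within it, identically for every model. Don't just average over the NaNs or replace them with zero, because the silent stretch also contaminates training for folds one to four. If too little data remains, exclude the six with a stated stability criterion. Run that criterion on the other 206 too, since partial dropout lowers scores without producing NaNs.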